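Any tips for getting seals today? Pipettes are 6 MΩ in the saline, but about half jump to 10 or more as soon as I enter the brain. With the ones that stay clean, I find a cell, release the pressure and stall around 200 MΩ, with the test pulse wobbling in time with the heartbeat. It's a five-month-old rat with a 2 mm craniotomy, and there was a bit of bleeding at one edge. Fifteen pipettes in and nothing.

You probably have two problems: a dirty surface clogging the tips, and pulsation spoiling the seals. Fix the preparation before using another pipette.

- Rinse off the blood, stop the bleed with saline-soaked gelatin sponge, and remove any remaining dura at the entry site, since it is tough at five months.
- Enter away from vessels at 200 to 300 mbar, dropping to 20 to 30 at depth. Check that the line holds pressure, and discard tips whose resistance stays high.
- Damp movement with 1.5 to 2% agarose at body temperature.
- On contact, release pressure, suck gently and hold at −60 to −70 mV. Some heartbeat wobble is normal at contact, but large swings may mean a vessel.

If five more fail, open a fresh craniotomy of 1 mm or less, away from the bleed.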